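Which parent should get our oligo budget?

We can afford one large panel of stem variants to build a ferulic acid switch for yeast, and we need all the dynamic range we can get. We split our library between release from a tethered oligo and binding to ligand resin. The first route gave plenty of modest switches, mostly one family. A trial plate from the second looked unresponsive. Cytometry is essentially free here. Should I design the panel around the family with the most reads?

Hold the order until you have screened the late resin pools properly. You may not have met your best parent yet.

Read counts from your first route, Capture-SELEX, reflect how well an RNA docks, lets go and amplifies. An aptamer that uses its docking region to build its own fold stays scarce there even if it regulates superbly. Resin can keep it, surrounded by binders that do nothing in cells. One dull plate is compatible with that.

You need about 3/f clones for a 95% chance of seeing a hit of frequency f, so covering one in 250 takes 750. Draw them from around rounds eight and ten, after sorting for expression without ferulic acid. Score each as normalised expression without ligand divided by that with ligand, and look at the extremes. Retransform those, then check dose response and specificity. Poor annealing to your tethered oligo would explain why capture passed one over.

Spend the stem budget on the strongest confirmed regulator, however few reads it has. There is little evidence on how often resin supplies it, so include your present family as the benchmark.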